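**Local counts in sparse tracing**

A hasty reader sees "hormone receptor engineered for a new chemical" and assumes that the plant hormone no longer works on it. At high doses it still does, weakly, probably because the binding pocket retains some attraction. Hormone meant for one switch thus trips another. Engineering an activity away often leaves enough to detect.

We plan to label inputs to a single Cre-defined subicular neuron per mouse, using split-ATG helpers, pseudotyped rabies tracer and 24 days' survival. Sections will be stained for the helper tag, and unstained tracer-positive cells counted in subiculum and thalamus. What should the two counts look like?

Here, too, selectivity rests on an engineered silence, and any remainder will be scored as signal. The helper resembles the redesigned receptor: without Cre, it probably still supplies enough TVA to admit pseudotyped tracer, split ATG notwithstanding, yet too little tag to stain. Expect a clean thalamic count and a subicular count inflated by false inputs, which may rival the true ones. The hormone can be titrated down, but the remedy here is subtraction.

1. Run several no-Cre mice with identical injections, sampling and 24-day survival.
2. Confirm that their thalamus is clear, and subtract their mean from subicular counts only.
3. Retest each conclusion after subtracting the highest control count.
4. Keep brains at or below that count, reporting their local labelling as indistinguishable from background.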